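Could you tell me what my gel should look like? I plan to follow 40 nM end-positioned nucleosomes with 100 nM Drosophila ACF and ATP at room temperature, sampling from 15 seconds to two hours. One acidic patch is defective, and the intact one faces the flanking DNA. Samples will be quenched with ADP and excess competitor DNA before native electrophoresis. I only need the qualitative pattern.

People often fear that bound remodeler will shift the bands, but your competitor DNA is there to strip it off.

What I would examine is the use of a short observation window for a process with two stages. If the second is slow enough, the first looks like the whole story. That happens with your substrate when nucleosomes outnumber ACF: the centered intermediate persists, and movement toward the far end takes overnight to days, probably in part because few nucleosomes carry an enzyme pair at once.

You, however, have two and a half ACF molecules per nucleosome. At those concentrations, both stages fit within an ordinary time course, so keep your schedule. Expect the band to rise as octamers reach the center, then fall as they continue toward the far end, possibly with some free DNA appearing.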